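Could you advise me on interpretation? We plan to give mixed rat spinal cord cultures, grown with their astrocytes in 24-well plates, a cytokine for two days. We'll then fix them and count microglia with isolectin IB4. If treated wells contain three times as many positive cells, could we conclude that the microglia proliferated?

Your treatment may change the very thing your stain recognises, and a change in visibility then passes for a change in amount. On antibody blots, one oxidised form of the enzyme PTEN seems to disappear, probably because the binding site is masked.

Your cells could do the reverse and come into view. In mixed rat cortical cultures, IB4 stains round, activated microglia brightly but can miss ramified ones. If spinal cultures behave similarly, your controls will read low, and activation alone could produce that tripling.

So you couldn't conclude it yet. Base totals on Iba1 or CD11b, counting nuclei within positive cells in at least ten random fields per culture. Co-stain untreated wells to learn what IB4 misses, and report round, IB4-bright cells separately as a fraction of the total.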